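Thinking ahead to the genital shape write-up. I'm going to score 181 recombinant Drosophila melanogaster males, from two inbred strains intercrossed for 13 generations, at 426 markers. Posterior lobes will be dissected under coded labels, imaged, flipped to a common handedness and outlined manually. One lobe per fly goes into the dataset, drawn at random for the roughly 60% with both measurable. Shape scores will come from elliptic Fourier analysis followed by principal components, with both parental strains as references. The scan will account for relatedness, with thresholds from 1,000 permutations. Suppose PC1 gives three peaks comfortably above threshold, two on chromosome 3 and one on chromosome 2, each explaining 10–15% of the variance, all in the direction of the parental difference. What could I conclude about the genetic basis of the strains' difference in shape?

Your mapping comparison is between genotypes within one recombinant population, so I would ask whether measurement error could track genotype. Manual outlining, especially placing the lobe's artificial baseline, adds error, but coded labels and a common procedure should make it mostly noise. Flipping and choosing a side at random likewise favour neither allele. The roughly 40% with only one measurable lobe would matter if breakage depended strongly on shape and the surviving lobe were unrepresentative. Since a fly's two lobes are closely similar, that is unlikely to create three clear peaks.

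The parental comparison cancels less neatly, because the parents are inbred and may differ from the recombinants in size or rearing. That could shift the parental gap, and hence any fraction of it you claim to explain, but it would not generate associations among the recombinants. PC1 also need not capture the whole strain difference, so show the parents on the same axes and state whether outlines were size-normalized. Relatedness, the main remaining source of false peaks, is already in your model.

You could conclude that the strains' difference along PC1 has a polygenic basis, with at least three autosomal regions of moderate effect, each shifting shape towards the parent that supplied the allele. Fit them jointly to confirm that the chromosome 3 peaks are separate and to estimate their combined contribution. With 181 males, the 10–15% estimates are probably somewhat inflated and smaller loci will have been missed. Each region may contain several causal genes, and three concordant directions are too few to demonstrate selection.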